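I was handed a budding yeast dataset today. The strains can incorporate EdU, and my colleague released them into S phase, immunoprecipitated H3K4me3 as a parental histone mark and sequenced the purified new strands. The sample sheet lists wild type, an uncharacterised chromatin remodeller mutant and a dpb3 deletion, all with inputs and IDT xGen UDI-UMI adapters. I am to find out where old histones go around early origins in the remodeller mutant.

A quick pass with (F − R)/(F + R) could have me calling a lagging bias leading, and nothing in the plot would look odd. That formula assumes read 1 matches the new strand. These adapters are reported to give its complement, which puts nascent forward fragments in the reverse count.

So I need (R − F)/(R + F), where F and R are normalised, input-corrected forward and reverse read 1 signal. I'll read my colleague's script first, in case it already makes the swap. I also need narrower smoothing than people use for mouse cells, since yeast origins lie close together. Once the sign is right, a trough left of origins and a peak to their right will mean leading bias.

How far do I trust the flip? Its source is a methods note relaying the manufacturer's word, with no mechanism offered. Fortunately, losing Dpb3 is known to leave parental histones biased towards the lagging strand. I'll run that strain first through identical code. If it comes out leading, my orientation is wrong, and I'll fix that before opening the remodeller files.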